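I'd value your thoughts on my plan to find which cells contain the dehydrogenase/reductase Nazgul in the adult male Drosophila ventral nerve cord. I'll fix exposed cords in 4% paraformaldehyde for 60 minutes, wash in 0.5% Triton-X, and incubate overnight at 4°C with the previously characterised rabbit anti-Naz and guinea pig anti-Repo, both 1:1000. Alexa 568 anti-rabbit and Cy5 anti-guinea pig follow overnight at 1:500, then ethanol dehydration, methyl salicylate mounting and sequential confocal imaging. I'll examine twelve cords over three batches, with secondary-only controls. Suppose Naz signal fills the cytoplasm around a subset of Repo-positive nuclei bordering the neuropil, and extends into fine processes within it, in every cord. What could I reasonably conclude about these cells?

Your reading rests on Repo identifying glial nuclei and on the surrounding signal really being Naz. The antibody could bind another protein, and secondary-only controls would not reveal that. To overturn the interpretation, though, off-target binding would have to generate essentially the whole pattern, filling one anatomically coherent set of cells from soma to fine processes. With a previously characterised antibody and a cytoplasmic distribution that suits this type of enzyme, that is unlikely. Loss of staining in a mutant or after glial knockdown would strengthen the assignment, but it isn't a prerequisite for describing it.

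Crosstalk between the two labels is also unconvincing. You are imaging sequentially, and one signal is nuclear while the other is cytoplasmic and restricted to a subset of cells. Bleed-through or secondary cross-reactivity would reproduce one pattern in the other channel.

The finer question is which glia these are, because both ensheathing and astrocyte-like glia have nuclei at the neuropil border. Ensheathing glia mainly wrap the neuropil surface and tracts, whereas astrocyte-like glia branch extensively within the synaptic neuropil. Fine processes continuous with the labelled cell bodies therefore favour astrocytes, although some additional ensheathing expression could be hard to resolve. Shrinkage during dehydration should not alter that basic arrangement.

You could reasonably conclude that Naz immunoreactivity marks a subset of neuropil-associated glia in the adult male ventral nerve cord, most likely astrocyte-like glia, and occupies both their cell bodies and their processes. Follow several processes back to their Repo-positive somata in the stacks to document this. Co-labelling with Gat or an alrm-GAL4 reporter would confirm the subtype and show whether all astrocytes are positive. The location is compatible with a metabolic role near synapses, but the staining alone does not establish that function or exclude low expression in other cells.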